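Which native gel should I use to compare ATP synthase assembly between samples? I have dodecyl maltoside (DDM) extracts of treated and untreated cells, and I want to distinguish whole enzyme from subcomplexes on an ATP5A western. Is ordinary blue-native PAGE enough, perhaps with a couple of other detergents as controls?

Keep Coomassie out of your samples and buffers by choosing high-resolution clear-native PAGE from the start. The dye can knock F1 off Fo, making assembly look worse than it is, and your proposed controls would all share that risk.

Use cathode buffer containing 0.05% sodium deoxycholate and 0.02% DDM instead. Match detergent-to-protein ratios, retain the front, and report holoenzyme over total ATP5A as an approximate assembled fraction.

Only some samples are affected, and the evidence is qualitative. You can test yours by checking whether the same extract gains F1 on a blue gel.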